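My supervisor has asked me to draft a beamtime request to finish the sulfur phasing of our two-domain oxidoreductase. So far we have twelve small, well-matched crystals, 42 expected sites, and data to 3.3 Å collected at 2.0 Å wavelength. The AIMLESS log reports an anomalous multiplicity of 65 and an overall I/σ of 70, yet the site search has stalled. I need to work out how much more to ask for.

Those healthy totals come from a single conventional merge, and neither shows that a 1% anomalous difference survived scaling. More frames might just inherit the same problem. My first job is to put all twelve consistently indexed, unmerged sets through phenix.scale_and_merge, with Friedel mates unpooled, so they are scaled locally and weighted for anomalous signal. Then I will repeat the search. If it still stalls, I will request long, low-dose sweeps toward severalfold higher multiplicity and roughly double the I/σ, treating these as loose targets with slender evidence behind them.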